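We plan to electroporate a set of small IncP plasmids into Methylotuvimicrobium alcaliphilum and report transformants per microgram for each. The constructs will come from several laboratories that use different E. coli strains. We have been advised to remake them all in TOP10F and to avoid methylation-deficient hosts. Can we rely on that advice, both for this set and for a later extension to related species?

Without attention to the source host, a sound construct could be scored as a failure. In M. alcaliphilum, a plasmid that transforms when made in Dam⁺ Dcm⁺ TOP10F yields no colonies when made in a Dcm⁻ or Dam⁻ Dcm⁻ host, most probably for want of those methyl marks.

TOP10F DNA works here for several IncP vectors of about 5 to 8 kb, although tens of colonies per microgram is a good outcome. Its advantage need not hold for every construct or strain, and the recipe does not automatically carry over to relatives: TOP10-derived DNA fails to electroporate M. buryatense.

We will wash cells in autoclaved Milli-Q water, pulse with 1 µg at 1.8 kV in a 1 mm cuvette, recover for 12 hours and plate everything. For each new plasmid and recipient pairing, TOP10F DNA will run beside DNA from the candidate methylation-deficient host, three times, with a no-DNA control. Counts will be reported by source host. We will remake the whole set in TOP10F and depart from it only where the other host consistently does better.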